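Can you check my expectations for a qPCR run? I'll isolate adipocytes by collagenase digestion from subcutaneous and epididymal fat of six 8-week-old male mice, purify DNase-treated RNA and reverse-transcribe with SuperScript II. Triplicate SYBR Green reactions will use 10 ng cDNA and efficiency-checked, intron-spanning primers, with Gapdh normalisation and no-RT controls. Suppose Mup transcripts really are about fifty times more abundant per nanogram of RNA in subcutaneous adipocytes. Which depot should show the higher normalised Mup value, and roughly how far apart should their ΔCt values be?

Let's follow the transcript from the fat pad. During digestion and flotation we lose some fragile adipocytes and leave most stromal cells behind, but both depots get the same handling, and our fiftyfold difference is already defined per nanogram of RNA. Unequal yields drop out when we load equal amounts. DNase, intron-spanning primers and no-RT controls cover genomic DNA, while reverse transcription should copy a given transcript about equally well in both samples.

In the PCR, fifty times more template crosses threshold earlier by log2(50), or about 5.6 cycles at perfect efficiency. We could lose that spacing if epididymal Mup sat near the detection limit, where primer dimers contribute to the SYBR signal. With 10 ng of input, that is a concern only if we see Ct values in the mid-thirties or an extra low-temperature melt peak.

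Now we subtract Gapdh, which could itself differ between depots. A plausible twofold difference would move our gap by one cycle, giving an apparent 25-fold or 100-fold enrichment. To erase the result, Gapdh would also need to be fifty times higher in subcutaneous cells, which is implausible and would be obvious in its raw Ct values.

So we expect the subcutaneous adipocytes to show the higher normalised Mup value, by roughly fiftyfold. Taking ΔCt as Mup Ct minus Gapdh Ct, their ΔCt should be about 5.6 cycles lower than the epididymal value, give or take roughly a cycle.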